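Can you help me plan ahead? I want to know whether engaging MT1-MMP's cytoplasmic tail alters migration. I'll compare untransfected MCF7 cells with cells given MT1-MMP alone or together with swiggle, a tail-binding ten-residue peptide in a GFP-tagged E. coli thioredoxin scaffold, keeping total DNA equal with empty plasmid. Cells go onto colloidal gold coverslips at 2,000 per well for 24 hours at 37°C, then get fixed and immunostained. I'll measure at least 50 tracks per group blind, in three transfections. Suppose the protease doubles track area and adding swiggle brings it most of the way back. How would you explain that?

Let's draw three bars: untransfected cells at one, MT1-MMP at two, and MT1-MMP plus swiggle a little above one. We need to work out what could bring that last bar down.

Swiggle brings GFP and thioredoxin with it, and empty plasmid does not control for those proteins. Could they slow the cells on their own? They would have to cut track area by roughly 40%. Both are small, soluble and generally well tolerated, and bacterial thioredoxin with a peptide inserted in its active-site loop, as is usual for this scaffold, loses its normal redox activity. An effect that large is unlikely in healthy cells. Adding a group with MT1-MMP and the GFP-tagged empty scaffold would confirm this directly.

Could co-transfection simply give us less protease? Equal total DNA, with the same amount of MT1-MMP plasmid, removes the obvious dilution effect. Some competition for expression remains possible, but it would have to erase most of the protease's effect. Our immunostaining should expose a loss that large and lets us score cells that actually express it.

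We should also ask whether the protease could clear gold by digesting the coating beneath it. That might widen a track slightly, but the enzyme is membrane-anchored and acts where the cell goes. Stationary digestion would give round halos, which we can distinguish from longer trails.

So the likeliest explanation is that MT1-MMP promotes migration in MCF7 cells, and that swiggle counters this by engaging its cytoplasmic tail. The tail binds trafficking and signalling partners, including the clathrin adaptor AP-2, so swiggle could plausibly block the internalisation and recycling that keep the protease working at the leading edge. That could reduce movement even while surface protease rises. The tracks support a role for the tail, and an antibody-uptake assay would be our next step to test the trafficking explanation.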